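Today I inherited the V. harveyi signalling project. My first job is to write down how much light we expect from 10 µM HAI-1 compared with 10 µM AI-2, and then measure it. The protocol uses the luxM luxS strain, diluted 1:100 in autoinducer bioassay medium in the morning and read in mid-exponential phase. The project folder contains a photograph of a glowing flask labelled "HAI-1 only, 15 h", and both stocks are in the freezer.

That photograph tempts me to predict similar brightness, but I should first count the signals in the flask. The strain still has cqsA, and CAI-1 accumulates around stationary phase. The flask probably held two signals, whereas my HAI-1 wells will effectively hold one.

My proper comparison is therefore a luxS cqsA mutant, which has only HAI-1 and is dark. Two vacant receptors go on feeding phosphate to the relay, and even the occupied receptor is only partly inhibited. Little LuxR gets made.

I will write down that HAI-1 should give about one thousandth of the AI-2 light. I won't raise that estimate because of exoprotease or in vitro kinase data, since those are different outputs.

For the plate, I will cross 0, 0.1, 0.25, 1, 5, 10 and 25 µM of each signal. AI-2 should flatten out beyond roughly 5 µM. The informative corner is 0.1–0.25 µM AI-2, where I expect 0.1 µM HAI-1 to give about twice the light and higher doses to add little.

I will subtract the blank from each light reading and divide by optical density to get R. A positive value of R(both) − R(HAI-1) − R(AI-2) + R(vehicle) means the pair is more than additive.

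If the HAI-1 wells are dark, I will look for that boost before reordering anything. I also need to confirm that the vial holds the D-isomer, as the L form does essentially nothing.

Other labs have mixed results, and the CAI-1 account is an inference, so I will reread the plate at 15 hours and test a triple synthase mutant with and without a CAI-1 source. A little CAI-1 could be present early, which I can check by giving timed culture fluids to a specific reporter. My predicted ratio will not cover overnight readings, spent-medium additions or receptor mutants.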